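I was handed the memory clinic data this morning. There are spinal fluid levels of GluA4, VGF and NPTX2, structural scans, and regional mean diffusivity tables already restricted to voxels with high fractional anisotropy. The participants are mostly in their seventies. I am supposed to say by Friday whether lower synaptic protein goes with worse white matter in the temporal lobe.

First I need ventricular volume, regressed on intracranial volume, so that I can use the standardized residual as a covariate. Big ventricles might water down the proteins and also push diffusivity up by mixing fluid into voxels. That would mimic exactly what I hope to find, and I can't count on the anisotropy filter or white matter volume to stop it. I'll run each protein and region with and without the residual, on identical participants, comparing coefficients and intervals. Wherever a coefficient collapses, I'll write "inseparable from ventricular enlargement," since I may also have removed real degeneration.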